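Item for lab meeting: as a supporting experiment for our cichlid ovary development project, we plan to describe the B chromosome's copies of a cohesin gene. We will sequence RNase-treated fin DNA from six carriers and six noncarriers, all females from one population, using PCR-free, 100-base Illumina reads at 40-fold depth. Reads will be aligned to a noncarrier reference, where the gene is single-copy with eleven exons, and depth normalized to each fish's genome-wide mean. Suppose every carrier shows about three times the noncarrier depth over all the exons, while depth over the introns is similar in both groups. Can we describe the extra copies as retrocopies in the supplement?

Your pattern is what retrocopies would produce: threefold depth against a diploid baseline implies about four extra copies of the exons, apparently without introns. Sampling noise is implausible at 40-fold depth with six fish per group. PCR-free libraries and the noncarrier comparison make GC bias unlikely, RNA would not be read in these RNase-treated DNA libraries, and normalization cannot raise exons while leaving introns unchanged.

The difficulty is that depth measures copy number only when reads from every copy can align. That holds for recent duplicates that closely resemble the reference. Your reference has no B chromosome, however, and nothing you describe establishes the age or origin of its copies. B chromosomes can carry old duplicates, accumulate repeats and rearrangements, or come from another species. If the gene was copied with its introns, and those diverged while selection conserved the exons, the exonic reads would still align while many intronic reads would be lost. Intron depth would then reflect only the ordinary chromosomes, giving the same result.

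That alternative requires substantial divergence across all ten introns, so retrotransposition may well be the better bet. But a cohesin gene could plausibly be conserved on a chromosome that benefits from biased segregation, and consistency among carriers does not help, since they probably share the same B lineage.

Your planned reads can separate the two explanations. A retrocopy joins each exon directly to the next, whereas a diverged duplicate joins it to unfamiliar intronic sequence. With roughly 80-fold coverage from the extra copies, each true exon-exon junction should be crossed by dozens of 100-base reads per carrier.

On depth alone, you run a real risk of mistaking unaligned introns for absent ones. Realign the raw reads to the spliced transcript sequence, and use “retrocopies” if exon-exon junction reads are abundant in carriers and absent from noncarriers. Until then, describe them as additional B-associated copies of the exonic sequence.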